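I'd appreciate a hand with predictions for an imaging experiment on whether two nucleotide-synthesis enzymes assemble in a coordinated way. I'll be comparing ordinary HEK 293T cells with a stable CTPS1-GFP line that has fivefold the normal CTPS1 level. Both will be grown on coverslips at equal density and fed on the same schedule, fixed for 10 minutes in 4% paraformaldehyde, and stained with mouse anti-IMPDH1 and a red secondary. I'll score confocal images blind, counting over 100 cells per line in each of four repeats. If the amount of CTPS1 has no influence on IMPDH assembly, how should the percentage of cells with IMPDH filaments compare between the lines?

I picture a cell on either coverslip, assembling or dissolving IMPDH filaments as its guanine nucleotide supply and demand change. Crowding, spent medium and fresh feeding can all move that balance, but here both lines share the same density and feeding history. A long wait in buffer could change it again, yet an ordinary rinse takes seconds, and paraformaldehyde then arrests the cell within minutes. Handling would have to differ consistently between lines to create a gap, and I see no reason it should.

Next I wonder about the GFP, since a tag can alter how a polymerising enzyme assembles. The cell may well carry conspicuous green filaments, although abundant CTPS1 can form filaments without a tag. To change my count, GFP would have to make IMPDH assemble or dissolve in a sizeable share of cells where extra CTPS1 alone did nothing. The two enzymes form separate polymers, even when these lie together, so I think an effect on the shape of CTPS1 filaments is much likelier than one on the frequency of IMPDH filaments.

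Could bright green filaments be mistaken for red ones? GFP is barely excited by the usual red-channel lasers, so with sequential confocal acquisition that should be negligible.

If CTPS1 amount has no influence, I expect about the same percentage of cells with IMPDH filaments in both lines, scored from the red channel alone, however many green filaments appear. A reproducible difference would count against that hypothesis, and would be the point at which to confirm it with untagged CTPS1.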